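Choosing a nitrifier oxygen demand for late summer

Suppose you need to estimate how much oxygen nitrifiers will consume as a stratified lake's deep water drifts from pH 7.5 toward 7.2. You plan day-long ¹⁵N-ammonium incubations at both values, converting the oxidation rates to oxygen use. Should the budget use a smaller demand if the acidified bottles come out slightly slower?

Measure ammonium's concentration and ¹⁵N fraction as each incubation begins and ends, and try recalculating with each treatment's mean fraction. The starting value alone understates rates wherever unlabeled ammonium dilutes the tracer. Small pH effects can also depend on the assay: in one lake dominated by bacterial ammonia oxidizers, starting-fraction rates fall 10–15% while nitrite isotope dilution rates do not.

Without ammonium isotope data, add parallel ¹⁵NO₂⁻ bottles, provided rates are near 0.5 µM daily, and call conflicting answers unresolved. Reduce the budgeted demand only if both methods show a decrease, or if it withstands recalculation and a repeat with fresh water.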